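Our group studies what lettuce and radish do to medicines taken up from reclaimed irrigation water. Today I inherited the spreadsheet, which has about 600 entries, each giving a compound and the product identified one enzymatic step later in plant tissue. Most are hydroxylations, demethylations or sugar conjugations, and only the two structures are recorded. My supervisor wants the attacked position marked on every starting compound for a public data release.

The sugar donors and oxygen are missing from these entries, which makes my choice of atom mapper consequential. RXNMapper may fill a newly attached group with atoms borrowed from the parent, and so report bonds that never changed. This probably explains why, on such records, it gives around three times as many partly right labels as maximum common substructure (MCS) alignment. LocalMapper is roughly level with MCS.

I will therefore standardise charges and tautomers and align by MCS. Where the product contains the parent, I mark the atom that gained a neighbour, handling glutathione adducts first because their bond orders can shift. For demethylations, I mark the departing carbon. Pairs in which neither structure contains the other get a looser alignment and my own inspection. Then I add symmetric positions and log the rule used.

I cannot assume that evidence from one database carries over to plants. I will annotate 140 random entries myself, tally exact, partial and neighbour-only agreement, and search the partial ones for parent atoms placed inside the sugar.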